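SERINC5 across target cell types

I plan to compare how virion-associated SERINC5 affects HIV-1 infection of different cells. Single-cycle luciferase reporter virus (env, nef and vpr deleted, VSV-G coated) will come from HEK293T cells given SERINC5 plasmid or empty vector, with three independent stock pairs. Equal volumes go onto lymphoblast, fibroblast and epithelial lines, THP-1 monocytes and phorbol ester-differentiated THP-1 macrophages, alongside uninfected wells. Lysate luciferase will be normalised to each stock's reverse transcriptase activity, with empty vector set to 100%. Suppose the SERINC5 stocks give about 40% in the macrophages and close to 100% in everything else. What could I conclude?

Let's write down what we are dividing: luciferase per unit of reverse transcriptase for a SERINC5 stock, over the same quantity for its partner. The stocks could differ in particle yield, VSV-G content or carried-over luciferase. But the same pair goes onto every cell type, so a titre or normalisation error multiplies every ratio equally. It can't give us 40% in one and 100% in the rest.

That cancellation does need a roughly linear response, because we match volumes and correct for dose afterwards. Could the permissive lines be saturated, hiding a general defect? Several different lines would all have to flatten a 2.5-fold difference almost completely, although luciferase generally keeps rising with additional infections per cell. That seems unlikely, and a short dilution series would check it. At the other end, macrophages infect poorly, but background shared by both stocks would pull their ratio towards 100%, and our uninfected wells show the floor.

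What about the reporter itself? Macrophages may express it less efficiently, and lacking Vpr can matter more in them. However, both viruses lack Vpr and carry the same reporter, and we compare them within each cell type, so those baseline handicaps divide out. Phorbol ester exposure is likewise shared. For any of these to change the ratio, it must interact with the SERINC5 condition, which would itself be a real effect in this system. The undifferentiated THP-1 cells help here, since they give us the same genetic background without the drop.

So, with the three stock pairs agreeing, we can conclude that virus made with SERINC5 yields about 60% less reporter expression per particle in THP-1 macrophages, with little effect in the other cells, pointing to a differentiation-dependent restriction. Near 100% elsewhere fits the known resistance of VSV-G entry to SERINC5. Luciferase alone doesn't locate the block among entry, reverse transcription, integration and expression, and we haven't yet shown it for primary macrophages or virus carrying Env, Nef and Vpr.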